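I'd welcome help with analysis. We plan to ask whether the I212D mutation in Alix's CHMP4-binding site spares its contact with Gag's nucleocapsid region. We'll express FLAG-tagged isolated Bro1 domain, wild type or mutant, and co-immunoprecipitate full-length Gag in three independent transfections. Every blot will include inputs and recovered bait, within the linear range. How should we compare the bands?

Most people would worry about unequal expression, but your input and bait lanes let you account for that.

Your design also resembles one in which a spare attachment conceals a broken one. That requires a second way of holding the partner. In the longer Bro1-V fragment, V grips p6, so I212D pulls down full-length Gag even with its nucleocapsid contact gone. Your bait has no V domain, leaving nothing to hold p6.

Full-length Gag therefore reports the contact you care about. Divide recovered Gag by recovered bait, check that Gag inputs are comparable, and calculate a mutant-to-wild-type ratio within each transfection. Show all three ratios, and state your conclusion for isolated Bro1.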